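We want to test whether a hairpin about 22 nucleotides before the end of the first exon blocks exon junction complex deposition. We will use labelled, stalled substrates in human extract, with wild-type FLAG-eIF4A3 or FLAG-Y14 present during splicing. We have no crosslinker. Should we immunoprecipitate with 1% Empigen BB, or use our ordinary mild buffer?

**Best answer:** The attraction of the gentle option rests on a belief that the harsh one leaves nothing to measure. Firmly anchored signals often survive conditions that clear away loose ones. In unfixed frozen sections, soluble fluorescent proteins disappear, probably by leakage, while those fused to proteins threaded repeatedly through the membrane stay visible after ethanol and xylene.

You also have anchored and loose populations. Some eIF4A3 is clamped around RNA, and some is only associated with splicing complexes. Mild buffer recovers stalled RNA through either, so a hairpin that completely blocked deposition could look harmless.

Use Empigen. The clamp, once locked by MAGOH–Y14, is known to survive it without crosslinking, so well that Y14 recovers RNA despite binding indirectly. The looser eIF4A3 association is removed. Keep the detergent at 1% through binding and every wash, and run a mild-buffer half alongside. Include a hairpin-free substrate, which should come down with both baits in both buffers. If the hairpin allows recruitment but prevents deposition, its RNA should come down with eIF4A3 in mild buffer and fall to background with either bait in Empigen.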